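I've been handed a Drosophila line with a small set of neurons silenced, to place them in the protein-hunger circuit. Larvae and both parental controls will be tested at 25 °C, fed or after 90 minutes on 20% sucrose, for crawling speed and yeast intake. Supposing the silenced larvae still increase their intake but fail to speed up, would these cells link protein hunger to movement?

That inference assumes the treatment induces a single internal state. If it induces two, losing one response may mean I've interrupted a wholly separate pathway.

Concentrated sucrose probably causes water loss on top of protein lack. Larvae drink around twice as much after this exposure, and plain water is enough to bring their speed back down. I could be labeling thirst neurons as a branch of the hunger circuit.

Intact yeast appetite wouldn't show that the missing acceleration had anything to do with protein. I need a rescue for each behavior first. In every genotype I'll compare fed larvae, larvae left on sucrose, and larvae given 15 minutes on water afterwards, measuring speed, drinking and yeast intake. If water abolishes the parental controls' acceleration, I'll describe the cells as needed for a response that probably reflects water balance.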